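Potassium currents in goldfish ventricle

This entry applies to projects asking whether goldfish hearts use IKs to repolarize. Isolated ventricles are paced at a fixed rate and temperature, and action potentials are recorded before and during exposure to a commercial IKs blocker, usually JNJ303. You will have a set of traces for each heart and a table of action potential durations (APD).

Prolongation alone cannot identify IKs. JNJ303 lengthens zebrafish action potentials while scarcely blocking their IKs channel, so mammalian selectivity cannot be assumed. Zebrafish patterns may themselves differ in goldfish, which makes step 5 essential.

1. Record at baseline and at 10, 20 and 30 minutes, with parallel vehicle hearts, because drift can resemble a weak effect.
2. Calculate APD80 − APD25, the time between 25% and 80% repolarization. It should lengthen, because IKs acts late. A purely early delay suggests another target.
3. Calculate APD25/APD80. It should fall as the waveform becomes more triangular, although IKr block does this too.
4. Apply 10 µM E4031 for 30 minutes, verify a stable response, and add the blocker in its continued presence. Prolongation should grow, because removing IKr leaves more work for IKs.
5. Voltage clamp oocytes expressing goldfish Kv7.1, with and without goldfish KCNE1, to confirm block at your dose. Test both because native channels may lack the subunit.

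Credit IKs only when shape, reserve and potency agree. Otherwise, report the prolongation as unassigned.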